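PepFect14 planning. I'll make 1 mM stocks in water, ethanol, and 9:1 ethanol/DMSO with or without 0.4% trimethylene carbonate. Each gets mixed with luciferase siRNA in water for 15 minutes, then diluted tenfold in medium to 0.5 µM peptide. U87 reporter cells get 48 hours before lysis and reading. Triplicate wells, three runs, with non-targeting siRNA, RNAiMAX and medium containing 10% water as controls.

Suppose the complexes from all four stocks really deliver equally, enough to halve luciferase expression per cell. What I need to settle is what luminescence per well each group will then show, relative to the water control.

Let's write luminescence per well as the number of living cells multiplied by the light per cell. We have fixed the second term at one half, so we need to ask whether anything changes the first.

Solvent carried over from the stocks could kill cells or slow their growth, which would look like extra silencing. Going from 1 mM to 0.5 µM, however, is a 2,000-fold dilution overall. That leaves us at most 0.05% ethanol, 0.005% DMSO and 0.0002% trimethylene carbonate, or roughly 20 µM. Ethanol and DMSO generally need to reach roughly 0.5 to 1% to affect growth appreciably, so we have margins of about tenfold and a hundredfold. Trimethylene carbonate hydrolyses to propanediol and carbon dioxide, and we have little reason to expect harm from that trace. To turn a 50% reading into 40%, we would have to lose a fifth of the cells, which is unlikely at these exposures.

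We might also wonder about the peptide, since it is membrane-active. But 0.5 µM is a low working dose, particularly when complexed with siRNA, and it is the same in all four groups. The non-targeting complexes would reveal any cell loss it caused. The 10% water is already matched by our control.

So we should expect all four luciferase siRNA groups to read about 50% of the water control, with no meaningful difference between stocks. Non-targeting complexes should sit near 100%, while RNAiMAX with luciferase siRNA should lower the signal according to its own delivery efficiency.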